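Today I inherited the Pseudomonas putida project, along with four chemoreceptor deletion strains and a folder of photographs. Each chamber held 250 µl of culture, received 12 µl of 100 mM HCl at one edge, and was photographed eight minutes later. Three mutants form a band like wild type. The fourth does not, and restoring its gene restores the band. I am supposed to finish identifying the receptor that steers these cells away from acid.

First I should check the dose: 100 × 12/262 is about 4.6 mM once mixed. That could acidify the entire chamber, so I will titrate fresh and spent medium. My bandless mutant might flee acid perfectly well and merely behave differently after minutes at low pH. The rescue ties the phenotype to the gene, but cannot distinguish these explanations. Neither could salt controls or extra buffer.

I need a gradient with the background left alone. I will feed 50 mM HCl through a microinjection needle at about 0.4 picoliters per minute into 270 µl, filming at 30 frames per second from five seconds before insertion to 30 seconds after. A motile, nonchemotactic strain should stay evenly spread if flow is not pushing cells. With at least three movies per strain, I will plot swimmers near the tip as a percentage of their preinsertion mean.

The three apparently normal mutants stay on my list, because their receptors could cover for one another. I need combined deletions too. For now, I can only say that the fourth gene is required for banding after bulk acid addition.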